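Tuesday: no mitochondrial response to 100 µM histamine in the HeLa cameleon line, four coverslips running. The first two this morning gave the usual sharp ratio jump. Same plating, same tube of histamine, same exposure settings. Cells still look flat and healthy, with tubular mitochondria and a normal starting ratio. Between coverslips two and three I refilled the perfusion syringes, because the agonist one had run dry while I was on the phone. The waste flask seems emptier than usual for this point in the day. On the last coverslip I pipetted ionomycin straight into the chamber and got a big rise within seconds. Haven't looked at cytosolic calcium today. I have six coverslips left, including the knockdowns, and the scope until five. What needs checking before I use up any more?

Check whether the histamine is reaching the chamber. My best bet is an air lock from the syringe running dry: the failures began at the refill, and the waste is low. Ionomycin bypassed the tubing and worked, so the sensor and optics are fine.

With an empty chamber, run each line into a tube for a minute and compare the volume with the usual rate. If flow is poor, check for closed stopcocks, pinched tubing and leaks, then push solution through until the line and manifold are free of bubbles. Run a little dye through the agonist line to confirm arrival and time the delay, then rinse and reprime with histamine. If flow was normal, suspect the refill itself (plain buffer, wrong dilution or swapped syringes) and make fresh 100 µM.

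Next, test on a failed coverslip that never saw ionomycin, if I still have one, or else one control. If perfusion gives nothing, pipette in an equal volume of fresh 200 µM histamine. A response means delivery is still at fault, and I can finish by pipetting, treating controls and knockdowns alike. Only if that fails too is it worth trying 100 µM ATP and checking cytosolic calcium.

Wash the chamber with ethanol and plenty of water first, since ionomycin sticks. Knockdowns stay in the incubator until a control responds.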